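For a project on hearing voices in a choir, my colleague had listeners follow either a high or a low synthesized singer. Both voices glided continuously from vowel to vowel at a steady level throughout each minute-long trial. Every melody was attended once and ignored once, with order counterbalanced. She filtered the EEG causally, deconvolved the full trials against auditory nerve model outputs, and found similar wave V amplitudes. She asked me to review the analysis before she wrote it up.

Most people would begin by deconvolving the full trials and comparing the 4–9 ms maxima, as she did, and for these stimuli that is correct.

The approach runs into trouble with narrated speech containing long pauses. A gap of even 500 ms evokes cortical offset and onset responses that depend on attention. Deconvolution turns them into a slow baseline shift that can resemble a change in wave V. In that situation, one zeros the EEG during either talker's long silences.

Her singers, however, sound continuously throughout each trial. There are no long gaps to evoke those responses and nothing to mask. Each melody also serves in both roles, so differences in material cannot explain or hide an effect.

She should keep the analysis and finish with the usual checks. An enhanced cortical negativity near 100 ms would confirm that listeners attended. A Bayes factor on the paired amplitudes would show whether the similarity supports no effect or is merely inconclusive. Her conclusion should be limited to what scalp EEG can detect.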